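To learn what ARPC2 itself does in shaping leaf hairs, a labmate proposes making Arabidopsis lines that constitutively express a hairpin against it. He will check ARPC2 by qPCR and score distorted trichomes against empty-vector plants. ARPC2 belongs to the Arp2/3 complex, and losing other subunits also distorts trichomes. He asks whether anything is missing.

His qPCR cannot show that ARPC2 is the only subunit depleted. Silencing one gene sometimes lowers its partners: fly larval motor neurons under Rbp RNAi lose around half their unc-13 mRNA and two-thirds of their active-zone Unc-13A. That does not predict the outcome in a plant, but it justifies looking. He should measure ARPC4, ARP2 and ARP3 transcripts and proteins in hairpin and control leaves, replicating enough to detect a 30–50% decline. I recommend adding those assays now, and reporting a combined perturbation for any line in which a partner drops.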